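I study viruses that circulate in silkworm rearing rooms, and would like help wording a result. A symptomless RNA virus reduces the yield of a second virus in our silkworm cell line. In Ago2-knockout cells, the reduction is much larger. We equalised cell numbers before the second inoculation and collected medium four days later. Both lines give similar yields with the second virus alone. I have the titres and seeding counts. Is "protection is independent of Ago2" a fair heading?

The usual approach calls a gene dispensable if the effect survives its knockout, but that assumes the titre falls for the same reason in both lines. Without Ago2, your symptomless virus may destroy the cells, hiding any loss of real protection. Seeding counts precede that damage, and second-virus-only wells cannot reveal it.

Hold the heading and check cell health first.

1. Give both lines the first virus alone or mock inoculum, and follow your full schedule.
2. Examine them daily and run MTT through collection day. Calculate 100 × infected signal / mock signal for each line.
3. Repeat the density-matched challenge in parallel, placing log10(challenge-only titre / pre-infected titre) beside each viability value.

If both lines stay comparably healthy, you can say protection does not require Ago2. If the knockout declines, report probable cytopathic suppression, leave Ago2's role open, and work mainly in parental cells. Meanwhile, name damage as the leading untested explanation. The supporting evidence is limited and comes from mosquito cells, so these plates will show whether it applies to silkworms.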